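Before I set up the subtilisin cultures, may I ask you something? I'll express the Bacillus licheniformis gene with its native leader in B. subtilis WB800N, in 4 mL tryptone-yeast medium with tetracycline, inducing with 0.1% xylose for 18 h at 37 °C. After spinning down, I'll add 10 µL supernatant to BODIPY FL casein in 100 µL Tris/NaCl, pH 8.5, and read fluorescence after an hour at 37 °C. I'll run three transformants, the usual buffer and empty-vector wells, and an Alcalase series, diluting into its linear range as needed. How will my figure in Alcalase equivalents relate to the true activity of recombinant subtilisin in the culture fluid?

I'll start with the enzyme leaving the cell. A B. licheniformis leader should work well in B. subtilis, and subtilisin removes and degrades its own propeptide, so it does not need the proteases deleted from WB800N. Anything unprocessed or stuck to cells is lost at the spin or remains inactive, and anything autolysed during the 18 hours is already gone. Those losses reduce yield, but they do not distort a measurement of activity remaining in the fluid.

The supernatant also carries medium into the well, and tryptone is digested casein, so I wonder about competition with the labelled substrate. At a typical 10 g/L, undiluted supernatant could contribute roughly 1 mg/mL of peptides, far more than the BODIPY casein. To cause a large underestimate, though, those peptides must occupy much of the enzyme. They have already faced 18 hours of bacterial consumption and subtilisin digestion, leaving mostly short, weakly binding fragments. I would expect a modest effect at worst, shrinking further as samples are diluted into range. The same dilution makes medium colour and pH minor concerns.

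Finally, fluorescence could come from other proteases released by lysis. WB800N has little extracellular protease background, and the empty-vector wells should account for most of what remains. Alcalase is principally subtilisin Carlsberg from B. licheniformis, so the standard and sample should cleave this substrate very similarly.

I therefore expect your background-subtracted, dilution-corrected figure to be a fair estimate of active recombinant subtilisin in the fluid at harvest, under these assay conditions. It will not represent total protein produced, or enzyme mass unless the standard's active content is known. Assay promptly, and use agreement between two dilutions, or recovery of Alcalase added to empty-vector supernatant, to confirm that the medium has little effect.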